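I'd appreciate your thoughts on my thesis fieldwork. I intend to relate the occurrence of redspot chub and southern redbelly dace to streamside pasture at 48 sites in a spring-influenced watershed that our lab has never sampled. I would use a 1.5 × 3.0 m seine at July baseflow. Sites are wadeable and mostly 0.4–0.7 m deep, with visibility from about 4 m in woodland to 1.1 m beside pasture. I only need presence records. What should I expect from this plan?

Each presence record requires two things: the fish must live at the site, and your survey must find it. With that seine, expect the second to fail often. In mostly clear, spring-influenced wadeable streams, snorkeling typically detects these minnows two to three times as often. The lead narrows below about 0.4 m mean depth, and in some regions the methods are about level for chub.

Expect both methods to detect less at your murkier pasture sites. That could pass for an effect of grazing, and reserving the net for those sites would not cure it. Snorkeling may remain ahead down to about 1 m visibility, although little evidence covers that end.

Here is what I would do.

1. Take a horizontal Secchi reading on arrival. Snorkel if it exceeds 1 m and the site is deep enough, and otherwise use capture.
2. Lay out 100–200 m and survey between 0800 and 1800 hours, adding a second observer in wide channels.
3. Travel upstream at roughly 2 m a minute through every wadeable habitat. Where you can't get your mask under, walk slowly and scan the bottom.
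4. Since your argument depends on absences in a new watershed, apply both methods twice at 10–15 sites that probably hold the fish, including several pasture sites with 1–1.5 m visibility. Alternate the order, and net some fish to confirm identifications.
5. Plan for two visits to every site this summer, which is a workable basis for an occupancy model. Put pasture in the occupancy part. Let detection depend on species, method, clarity, depth, depth squared, velocity and temperature, plus region if relevant, with species and habitat effects varying by method.

Build the thesis around snorkeling. Raise the cutoff if it leads only at your clearer sites, and retain the seine if it does better or turns up fish you didn't see.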